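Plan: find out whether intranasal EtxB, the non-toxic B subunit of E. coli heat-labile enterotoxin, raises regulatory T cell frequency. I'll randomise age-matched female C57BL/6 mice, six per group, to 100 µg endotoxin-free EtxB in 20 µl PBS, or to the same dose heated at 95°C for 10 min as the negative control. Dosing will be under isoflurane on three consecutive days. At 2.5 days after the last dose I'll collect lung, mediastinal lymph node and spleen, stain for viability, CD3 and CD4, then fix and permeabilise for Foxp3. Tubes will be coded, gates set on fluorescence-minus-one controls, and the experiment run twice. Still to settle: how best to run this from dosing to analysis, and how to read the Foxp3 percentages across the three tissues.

My first question is whether heated EtxB is really inactive. Its effects depend on the folded pentamer binding GM1, and although that pentamer is unusually stable, ten minutes at 95°C should dismantle it. A substantial fraction would have to refold and reassemble to erase the contrast, which seems unlikely after heating in PBS. A GM1-binding ELISA on the cooled material would confirm this.

Could the denatured protein provoke its own response? At 5 mg/ml it may aggregate and recruit some lung phagocytes. However, it is endotoxin-free, and few naive T cells would recognise it, so I wouldn't expect it to move the whole Treg pool appreciably within five days.

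I also wonder whether an influx of conventional T cells could dilute Tregs and hide an increase. That is plausible in lung and draining node, and counting beads would reveal it.

So I'd run this as planned, with heated EtxB as a sound control. I'd resuspend it evenly, keep anaesthetic depth consistent, split doses between nostrils and alternate groups at harvest. I'd perfuse and digest lungs identically, use a fixable viability dye and transcription-factor buffer, and report Foxp3-positive cells as a percentage of live, single CD3+CD4+ cells, alongside counts. I'd compare groups within each tissue, blocking by experiment, since baselines differ. I expect a modest rise, probably clearest in lung or mediastinal node, and a flat spleen wouldn't undermine it. A reproducible rise would mean that native EtxB increases Treg frequency, without distinguishing proliferation, recruitment or conversion.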